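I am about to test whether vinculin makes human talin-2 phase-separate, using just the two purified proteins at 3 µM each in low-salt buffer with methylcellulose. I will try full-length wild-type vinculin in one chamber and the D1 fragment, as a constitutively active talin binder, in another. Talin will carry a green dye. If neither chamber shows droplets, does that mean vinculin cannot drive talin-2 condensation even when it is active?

No. Both chambers are expected to stay clear, yet vinculin can drive talin-2 condensation under those conditions. It has to be full length, with both head–tail contacts disrupted. D1 binds talin but makes no droplets, probably because it cannot link talin dimers together.

Use vinculin carrying N773A/E775A plus K944Q/R945Q/K1061Q, and expect micrometre-sized droplets. Don't count on N773A/E775A alone, which targets just one contact. Keep your wild-type chamber as a negative control, add another with the five-mutation protein plus the binding-blocking A50I, and match the salt across all three.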